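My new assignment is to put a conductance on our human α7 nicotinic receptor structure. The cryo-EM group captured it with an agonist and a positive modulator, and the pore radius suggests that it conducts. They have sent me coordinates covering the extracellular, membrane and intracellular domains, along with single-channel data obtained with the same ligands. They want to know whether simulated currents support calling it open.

A structure can have an open pore while its extracellular entry routes remain constricted. If I freeze these coordinates, narrow lateral fenestrations could starve the inward current, and I might wrongly blame the gate.

That means relaxation comes first: 5 ns with the backbone at 5 kcal/mol/Å², 20 ns easing off, 25 ns free, then four independent microseconds at zero voltage. Only the ligands stay tethered, at about 0.25 kcal/mol/Å².

I'll plot domain RMSDs, pore water, and pore, apical and fenestration radii. From the plateau I'll take at least two representative hydrated frames before seeing any currents. I must watch for closure, because α7 desensitizes readily and the support for this approach is confined to a non-desensitizing mutant.

Each chosen frame becomes its own restraint target at 5 kcal/mol/Å², with the starting structure as a control. I'll use E = V/Lz, where Lz is box height, for 0, ±100 and ±250 mV, running 150 ns at least three times each. Charge over time gives current. The inward slope, outward slope and their ratio each get compared with experiment.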